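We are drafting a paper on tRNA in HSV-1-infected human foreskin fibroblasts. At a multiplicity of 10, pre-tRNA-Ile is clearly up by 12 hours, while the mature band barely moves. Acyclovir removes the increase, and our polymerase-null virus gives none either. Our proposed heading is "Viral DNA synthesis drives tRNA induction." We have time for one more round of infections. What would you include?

Your priority is an ICP4 mutant, which can induce tRNA without replicating. Losing polymerase activity can lower total viral RNA by an order of magnitude or more, while the ICP4 mutant retains more through excess immediate-early transcription. Your present controls cannot separate DNA synthesis from expression.

Run it beside mock, wild type and both blocks. Include a strain with no immediate-early expression to ask whether entry suffices, plus single ICP0, ICP22 and ICP27 mutants to examine those regulators.

For each, record genome amplification, viral gene classes and precursor tRNA. Score mature tRNA separately, since its stability hides changes.

Then measure total viral RNA everywhere, acyclovir included. Put spike-ins into equal RNA inputs before depletion, check that rRNA holds steady, and multiply the ratio of viral to spike-in reads by one million. Unequal host shutoff distorts library-size scaling.

If the ICP4 mutant induces, with flat genome qPCR and a second tRNA assay agreeing, change the heading to say replication is not strictly required. Offer RNA amount only as a possible explanation, since its support is correlational.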